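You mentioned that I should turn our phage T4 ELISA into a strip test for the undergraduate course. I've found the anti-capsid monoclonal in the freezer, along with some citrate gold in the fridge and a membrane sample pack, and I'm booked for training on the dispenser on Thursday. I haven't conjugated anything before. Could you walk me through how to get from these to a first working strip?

Start with a wet dipstick, using the monoclonal on both gold and membrane. The capsid's repeated epitopes should allow this, provided the antibody binds intact phage. You'll also need anti-mouse IgG (assuming a mouse monoclonal), BSA, backing cards and absorbent pad.

1. Check the materials. The gold should be clear red, ideally 40 nm and about OD 1. The antibody must be purified and free of carrier protein. Desalt it into 5 to 10 mM phosphate.
2. Find the coupling conditions before Thursday. Adjust gold portions to pH 7.5, 8.2 and 9 with dilute potassium carbonate, using pH paper. Add antibody at 0 to 20 µg/mL to 100 µL aliquots, wait 15 minutes, then add 10 µL of 10% NaCl. Start with the lowest dose that stays red.
3. Conjugate 2 mL for 30 minutes without salt, then block with 1% BSA for another 30. Spin at about 5,000 g for 20 minutes for 40 nm gold (smaller particles need more). Wash once, resuspend in 200 µL of 2 mM borate with 1% BSA, and refrigerate.
4. On Thursday, stripe monoclonal at 1 mg/mL and anti-mouse at 0.5 mg/mL, 5 mm downstream, both at 1 µL/cm. Start with a medium-speed membrane and bring spare antibody for priming. Dry at 37 °C for two hours, mount with the wick overlapping by 2 mm, cut 4 mm strips and store with desiccant.
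5. Stand strips in 50 µL of sample in PBS with 1% BSA and 0.1% Tween 20, plus 2 µL of conjugate diluted to OD 4. Try tenfold dilutions from 10⁹ PFU/mL, with buffer and phage-free host lysate as negatives. Read at 15 minutes, expecting less sensitivity than the ELISA.
6. Tune the conjugate. With one monoclonal on both sides, extra gold or antibody per particle can cover the capture sites and weaken the line. Some strips improve with more, though, so check yours both ways. Cross OD 0.5, 1, 2, 4, 6 and 8, always at 2 µL, with conjugates made at 0.5, 1, 1.5 and 2 times the step 2 dose, discarding any that turn purple. Run a weak positive and negatives in duplicate, and keep the strongest line with clean negatives.

If only the control appears, run phage first and gold afterwards to check for that masking. Gold stuck at the bottom suggests aggregation or the need for a faster membrane. You can rehearse before Thursday by hand-spotting 0.5 µL dots.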